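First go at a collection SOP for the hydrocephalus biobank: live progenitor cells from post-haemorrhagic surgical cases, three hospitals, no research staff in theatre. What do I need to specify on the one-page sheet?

Write it as a checklist that a theatre nurse can follow unaided, covering eligibility, collection, labelling, storage and who to phone. Put the contact number and a backup at the top, with your receiving hours and a request to ring when the case is listed.

Start with tick boxes for post-haemorrhagic hydrocephalus and signed parental consent, and list exclusions such as suspected CNS infection. State that clinical samples take priority and only surplus fluid is collected.

Ask the surgeon to draw the first ventricular fluid into a 50 mL syringe with minimal suction, before any irrigation, then cap it and label it "First draw, do not pool". In preterm infants with severe haemorrhage, this tends to give cultures much richer in CD133-positive progenitors than lavage does, though check that in your early cases. Collect irrigation fluid as a backup in separate sterile, leakproof containers, including clots and tissue fragments.

Print "No formalin, do not freeze, do not send to pathology" prominently. Specify 2 to 8°C in a named fridge, then transport with cool packs in UN3373 packaging, and say who books the courier. I'd aim for processing within four hours and provisionally accept up to 24, recording delays so you can set a cutoff from your own results. Say what to do out of hours.

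Keep the form to study ID, hospital, procedure, collection date and time, volume of each fraction, whether the first draw preceded irrigation, irrigation solution, time refrigerated and collector's initials. Gestational age, haemorrhage grade and dates can come from the notes later.

Add a version number and ethics reference, supply prelabelled kits with the sheet inside, and do a dummy run at each hospital to catch handover problems.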